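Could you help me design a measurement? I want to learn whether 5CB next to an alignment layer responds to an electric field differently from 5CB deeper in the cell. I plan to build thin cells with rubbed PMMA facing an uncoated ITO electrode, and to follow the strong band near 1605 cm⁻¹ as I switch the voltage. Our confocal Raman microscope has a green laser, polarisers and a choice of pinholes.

Build the experiment around recording 5CB's 625 cm⁻¹ band alongside your main one. On its own, the 1605 cm⁻¹ off/on ratio varies with depth mainly because switching changes signal collection, which is easily mistaken for anchoring.

1. Make a 6 µm cell and look through a 0.15 mm coverslip with a 25 µm pinhole. Thick glass loses most of the signal, and a 100 µm pinhole cannot separate polymer from liquid crystal.

2. Spin-coat about 0.5 µm of PMMA from ethyl acetate containing 0.326 mM [Fe(bipy)₃](BArF)₂. This marker's 1486 cm⁻¹ maximum defines zero depth.

3. Polarise along the rubbing, and take repeated depth scans unpowered and at 10 V, 60 Hz.

4. Most importantly, form Q = I(1605)/I(625) for every spectrum, then R = Q_off/Q_on. Expect the apparent depth dependence to shrink greatly.

5. The reference tolerates in-plane polarisation changes, but its indifference to tilt is unconfirmed. Validate a replacement if its depth-integrated signal changes proportionally far more than the marker's.

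6. Compare resolved positions within the 5CB, and accept a difference in reorientation only when their R values differ beyond the noise.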